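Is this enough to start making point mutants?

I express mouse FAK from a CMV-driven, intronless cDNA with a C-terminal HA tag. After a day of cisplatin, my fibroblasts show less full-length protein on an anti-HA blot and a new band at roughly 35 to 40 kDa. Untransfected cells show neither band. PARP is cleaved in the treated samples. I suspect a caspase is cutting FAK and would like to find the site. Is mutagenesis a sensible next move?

Yes, go ahead. The time to hesitate over this pattern is when you are probing endogenous FAK with a C-terminal antibody. DNA damage can switch on an internal promoter that produces FRNK, a roughly 40 kDa protein identical to the end of FAK, while full-length FAK falls for separate reasons. In that setting, you would first check whether the small band appears in cells lacking the parent.

You are detecting HA on a protein expressed from an intronless cDNA. FRNK's promoter and unique first exon lie within an intron of the chromosomal gene, so your construct lacks them. Any FRNK the cells make from their own gene has no tag and is invisible on your blot. Cleavage is therefore the sensible reading.

Run cisplatin with and without QVD-OPh, using PARP to confirm that caspases were blocked. If the inhibitor removes the small band, use its size to choose candidate aspartates, change each to alanine, and compare the mutants with wild type at similar expression levels. Keep using anti-HA, and look for a substitution that eliminates the fragment while PARP cleavage continues.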